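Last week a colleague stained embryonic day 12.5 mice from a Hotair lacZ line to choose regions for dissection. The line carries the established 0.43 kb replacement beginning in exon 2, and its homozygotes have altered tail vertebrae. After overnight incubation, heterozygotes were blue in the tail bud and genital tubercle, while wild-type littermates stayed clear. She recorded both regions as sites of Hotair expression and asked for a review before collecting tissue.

Her reading is sound. The thing to check with a Hotair reporter is which allele is in the cage. The near-complete replacement, which starts in exon 1 and removes the first intron, gives the vertebral phenotype but fails to report expression despite keeping the promoter. With that line, we would expect little or no specific color and would need another way to guide dissection.

Her replacement begins in exon 2, leaving the first exon and intron in place. It is the allele known to follow the endogenous RNA, so that concern does not apply. The blue regions are the recognized Hotair domains, and the clear littermates show that background enzyme activity does not explain them.

She should proceed with the dissections, using the stained heterozygotes as anatomical guides for embryos of the same stage. She should photograph both genotypes under identical lighting and record the allele, stage and incubation time with the images. No new line or additional validation is needed.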